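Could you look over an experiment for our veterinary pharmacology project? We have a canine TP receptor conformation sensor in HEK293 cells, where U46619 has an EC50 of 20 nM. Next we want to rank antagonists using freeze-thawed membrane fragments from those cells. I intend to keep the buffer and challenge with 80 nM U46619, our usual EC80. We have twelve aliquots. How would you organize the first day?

Spend it finding the agonist EC50 in the fragments, and expect something like 200 to 600 nM. Breaking cells often lowers prostanoid receptor affinity itself, so neither a direct sensor nor matched buffer protects you. Your 80 nM challenge could give just 10% to 30% of maximum.

1. Give one sample 200 nM U46619, followed by a saturating dose. Divide the first response by the final response to get f. Assuming a Hill slope of one, EC50 = 200 nM × (1 − f)/f.
2. Run eight half-log points from 6 nM to 20 µM, solubility permitting, and recentre if the pilot calls for it.
3. Include intact cells that day. Reports from different labs are mixed, and your canine construct may behave differently, so you need your own measure of the shift.
4. Examine raw baselines and amplitudes, and verify saturation before normalizing. A flat trace could mean an already active sensor.
5. Set the challenge at four times the measured membrane EC50.

Antagonist affinity can fall too, so label your eventual values as membrane measurements.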